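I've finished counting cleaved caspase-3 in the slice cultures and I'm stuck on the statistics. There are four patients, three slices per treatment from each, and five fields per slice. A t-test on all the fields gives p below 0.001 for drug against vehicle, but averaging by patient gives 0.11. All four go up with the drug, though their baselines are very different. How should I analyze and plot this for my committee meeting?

Use the patient as your unit, so n is 4, and run a paired t-test on log-transformed values. The p below 0.001 isn't valid because fields from the same slice and patient aren't independent.

Pool the five fields into one value per slice, as percent positive cells or counts per area, then average the three slices. Calculate log(drug/vehicle) for each patient and test those four values against zero, which Prism calls a ratio paired t-test. Back-transform the mean and 95% confidence interval to report a fold change.

Check whether your 0.11 came from an unpaired test, since pairing removes the baseline differences. Logs help further when the effect is proportional, but commit to the analysis whatever p it gives. Skip the Wilcoxon test, which cannot go below a two-sided 0.125 with four pairs. A mixed model should give a similar answer, provided it includes slices and lets the drug effect vary by patient.

Plot vehicle and drug on a log axis, with one colored line joining each patient's means and the slices as faint dots behind. Alongside, show the four fold changes with their geometric mean and interval.

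Tell your committee that cleaved caspase-3 rose in all four patients, by how much, and that the estimate is still imprecise. Bring a rough power calculation, since more patients will help far more than more fields.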